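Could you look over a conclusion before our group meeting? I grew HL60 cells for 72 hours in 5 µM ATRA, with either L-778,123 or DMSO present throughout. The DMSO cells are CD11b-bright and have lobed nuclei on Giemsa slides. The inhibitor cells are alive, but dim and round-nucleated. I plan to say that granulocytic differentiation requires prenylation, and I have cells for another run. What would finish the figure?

Hold that conclusion, because continuous L-778,123 suppresses both of your readouts even in differentiating cells. Repeat with untreated, inhibitor-only, ATRA-plus-DMSO and combined cultures, and measure ITGAM, ITGB2 and JAML by RT-qPCR at 72 hours against a verified stable reference. If the combination rises well above the first two controls and follows ATRA's pattern, the program is proceeding. To confirm, wash both agents out of duplicate ATRA cultures at 24 hours, then check Day 3 surface CD11b and respiratory burst. Expect the inhibitor-exposed nuclei to stay round. Claim a block only if transcript induction also fails in viable cells.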